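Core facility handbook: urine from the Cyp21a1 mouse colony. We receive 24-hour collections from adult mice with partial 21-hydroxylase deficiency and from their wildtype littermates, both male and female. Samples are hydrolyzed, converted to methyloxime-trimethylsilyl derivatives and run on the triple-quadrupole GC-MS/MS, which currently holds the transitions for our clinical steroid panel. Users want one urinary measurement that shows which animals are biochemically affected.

1. Make tetrahydroprogesterone with three extra hydroxyls, tentatively at positions 6, 11 and 16, the target in both sexes. Adult mouse adrenals lack CYP17A1, so progesterone builds up and is then heavily hydroxylated. Clinical transitions, even with pregnanediol added, can miss this product.
2. Acquire full scans before programming transitions, because the instrument otherwise records only what you expect. Compare mutants with same-sex wildtypes, keeping peaks without library matches.
3. Seek a mutant-enriched derivative of mass 683, with fragments at m/z 652 and 562. This is the parent mass of 366, plus 29 for one ketone and 72 for each of four hydroxyls. These calculated values need confirmation.
4. Inspect the retention index and complete spectrum, because tetrahydrocortisol is an isomer. Build quantifier and qualifier transitions from observed ions.
5. Reserve tetrahydrocorticosterone for supporting evidence in females, since even healthy males lack detectable amounts.
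6. Verify sex-specific cutoffs in separate genotyped mice and against plasma progesterone, because diagnostic accuracy is unestablished. Without an authentic standard, label results tentative and semiquantitative.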